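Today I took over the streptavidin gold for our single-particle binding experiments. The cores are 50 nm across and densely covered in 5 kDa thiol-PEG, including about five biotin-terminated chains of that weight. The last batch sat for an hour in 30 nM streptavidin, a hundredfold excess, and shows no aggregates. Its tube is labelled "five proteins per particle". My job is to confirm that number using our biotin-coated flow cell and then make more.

The label counts biotins and assumes that they all filled. With tethers no longer than the brush, I expect most to be shielded at any moment. Association could be 10²–10³ M⁻¹s⁻¹ instead of the 10⁷ seen in solution. Putting 30 nM and 3,600 seconds into 1 − exp(−kCt) gives only about 1–10% occupancy.

The new batch therefore needs shorter filler: 3 kDa PEG around the same 5 kDa tethers. I will load portions at 30, 300 and 3,000 nM. If capture levels off, the top portion becomes my saturated standard.

Then I can test the old tube against it. Both must be washed and equally concentrated, with blocked-surface counts subtracted from their initial capture rates. Those rates must also be well below what transport could deliver, or the batches will look falsely alike.

Taking saturation as five proteins, the mean is five times the old batch's rate divided by the standard's. Should that ratio be 0.1, I would relabel the tube as roughly 0.5 proteins per particle, with exp(−0.5), or 60%, empty. This relies on capture rising linearly with loading.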